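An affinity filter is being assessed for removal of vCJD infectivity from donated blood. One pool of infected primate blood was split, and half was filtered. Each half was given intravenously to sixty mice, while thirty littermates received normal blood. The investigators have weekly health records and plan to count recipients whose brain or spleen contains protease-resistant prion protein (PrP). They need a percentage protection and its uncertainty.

Start from the outcomes that transmission can produce. A fraction C of recipients become blot-positive. A fraction D have deposits seen only by immunohistochemistry, often just in the spinal cord and sometimes without symptoms. A fraction A have disease without detectable abnormal PrP. The attack rate is C + D + A, but blots measure C.

The omitted terms can account for roughly half of sick mice. They cancel from a ratio only if their share is equal in both arms. Since plasma favours them more than buffy coat does, filtration might change that share. The evidence is narrow, so measure each term yourself.

1. To obtain complete denominators, note limb and tail weakness and necropsy everyone, including littermate controls and well survivors.
2. To obtain C, halve each spleen and brain with brainstem. Freeze one half for proteinase K blotting and fix the other.
3. To obtain D, dissect the complete cord with dorsal roots. Favour fixation, covering cervical, thoracic and lumbar levels, and freeze small intervening segments. Immunostain all fixed tissue, for example with SAF-32, after validating pretreatment on positive and aged negative cord. Tabulate spinal-only and symptomless infections separately.
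4. To estimate A, score spongiosis and neuronal vacuolation blind in each brain region and cord level with haematoxylin and eosin. PrP-negative mice with unexplained neurological signs, or lesions exceeding aged controls, are suspects. Exclude other causes and use bioassay where needed, since negative PMCA or RT-QuIC does not rule out disease.
5. Label mice free of signs, lesions and abnormal PrP "no infection detected", or indeterminate if their cord was not examined.
6. With a cases among n filtered recipients and b among m unfiltered recipients, R = (a/n)/(b/m), and protection is 1 − R. Approximate 95% limits are 1 − exp(ln R ± 1.96 × SE), where SE = √(1/a − 1/n + 1/b − 1/m). Use exact methods for small or zero counts.

Calculate this for C, C + D, and C + D + A. Falling estimates point to atypical disease getting past the filter.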